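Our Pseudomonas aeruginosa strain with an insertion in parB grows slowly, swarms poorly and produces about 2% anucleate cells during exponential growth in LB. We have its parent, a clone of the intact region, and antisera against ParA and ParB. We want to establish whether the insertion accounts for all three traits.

Begin with how an anucleate cell arises. One division goes wrong, and either too little or too much ParA or ParB can cause that. A blot averages millions of cells, hiding small imbalances and mistimed expression. Normal bands therefore cannot guarantee normal divisions.

It follows that a strain with added genes can stay defective whether or not the insertion is responsible. Even a single-crossover integrant with normal-looking protein levels can still missegregate and swarm poorly. Evidence for this is limited, and imbalance is only the likely explanation.

The decisive test must therefore restore the original gene arrangement. Integrate wild-type sequence on a sacB vector, select the second crossover on sucrose, and confirm by PCR and sequencing that vector, duplication and insertion are gone. Compare parent, mutant, integrant and revertant in one medium and growth phase, scoring growth, nucleoids, swimming and swarming separately.

At anucleate frequency p, the chance of seeing none among N cells is about exp(−Np). Setting this to 0.05 gives an upper bound of 3/N, so count at least 5,000 revertant cells. Recovery maps the defects to the replaced region.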